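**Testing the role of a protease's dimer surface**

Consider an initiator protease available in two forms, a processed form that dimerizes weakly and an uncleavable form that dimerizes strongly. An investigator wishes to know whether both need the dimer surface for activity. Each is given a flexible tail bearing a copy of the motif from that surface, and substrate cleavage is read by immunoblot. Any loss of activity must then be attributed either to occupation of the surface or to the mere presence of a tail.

Distinguish these with a scrambled tail, which retains the linker and composition but misaligns the contact residues. For each form, under identical assay conditions, require that the native tail inhibit and the scramble match unfused enzyme.

A dimer-abolishing point mutation is less dependable. Tethering presents the mutated motif to an intact surface at high concentration, so inhibition can remain complete. The strongly dimerizing form may be especially vulnerable, because a better grip on its partner can mean a better grip on the mimic. Evidence is confined to one protein, so verify every control.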